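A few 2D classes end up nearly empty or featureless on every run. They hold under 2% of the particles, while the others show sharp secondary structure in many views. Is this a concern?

No, that is normal. Classification uses however many classes you request, and the spare ones either empty out or collect noise, ice and false picks. With under 2% of particles in them and sharp secondary structure across many views, your stack sounds healthy.

Drop those classes and move on to 3D. There is no need to repeat 2D until they disappear, because a few tend to form on every run, and repeated pruning can cost you good particles. Do keep any faint class with a plausible size and outline, since rare views look noisy simply from having fewer particles to average.

For the remaining cleanup, run ab initio reconstruction with two or three classes, followed by heterogeneous refinement. That catches junk hiding inside good 2D classes, and the best class can go straight into final refinement.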